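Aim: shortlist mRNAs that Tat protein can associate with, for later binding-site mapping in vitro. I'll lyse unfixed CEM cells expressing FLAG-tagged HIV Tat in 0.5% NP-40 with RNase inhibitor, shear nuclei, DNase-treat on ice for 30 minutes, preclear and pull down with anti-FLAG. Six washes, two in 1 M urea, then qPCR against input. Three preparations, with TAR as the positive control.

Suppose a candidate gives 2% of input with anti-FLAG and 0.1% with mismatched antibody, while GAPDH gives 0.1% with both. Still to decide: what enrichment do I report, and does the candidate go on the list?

NP-40 and shearing release Tat and RNA, but also mix compartments, so without fixation some complexes may form after lysis. That could account for much of the signal and would undermine a claim about living cells. The aim, however, is to find RNAs that Tat can associate with for mapping in vitro, and binding in a lysate meets that criterion.

Beads, antibody and tubes can retain RNA, and basic Tat can hold it electrostatically. The mismatched antibody puts surface background at 0.1%, one twentieth of the signal. Indiscriminate binding by Tat should also raise GAPDH, which does not rise. Preclearing and washing reduce background, while 1 M urea may strip weak partners, tending to lower recovery. It need not remove bridging proteins, so direct contact remains unproven.

DNase works slowly on ice, so some sheared chromatin could survive and be amplified. To explain the result, DNA would have to supply most of the candidate's signal and be recovered selectively with Tat. That is unlikely for a reasonably expressed mRNA after digestion and six washes, and a no-reverse-transcriptase well or exon-junction primers would readily confirm it.

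The enrichment to report is 20-fold over mismatched antibody, from 2% versus 0.1% of input. GAPDH is 1-fold, so normalising to it also gives 20-fold. With TAR recovered as expected, the candidate goes on the list as an mRNA that associates with Tat in lysate, leaving direct binding and its site to the mapping experiments.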